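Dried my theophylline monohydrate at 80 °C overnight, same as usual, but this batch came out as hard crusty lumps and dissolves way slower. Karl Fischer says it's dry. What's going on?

Most likely this batch went in wetter, or in a deeper bed, and cemented itself together. Water lingering at 80 °C dissolves some theophylline, which recrystallizes as bridges between particles. The lumps are dry but expose much less surface.

Gently grind some, sieve it and a good batch to the same size range, and compare dissolution. Run powder XRD on both too.

- If grinding restores the rate and the patterns match, it's caking. Mill and sieve the batch, then recheck it before use.
- If the patterns differ, suspect a different anhydrous form. Dehydration can give a metastable form, while warmth and moisture favour stable form II. Your usual material may contain more of the faster dissolving metastable form, so check both against references.
- If the patterns match but it stays slow, you probably grew coarser, less porous crystals. Microscopy should show that, and finer milling should help.

Next time, filter thoroughly, spread the cake less than 1 cm deep, and remove surface water at room temperature before heating. Break it up partway through drying, and check that the oven vent is open and nobody has added wet trays.

If milling doesn't rescue this batch, recrystallize the monohydrate from hot water and dry it again in a thin layer.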